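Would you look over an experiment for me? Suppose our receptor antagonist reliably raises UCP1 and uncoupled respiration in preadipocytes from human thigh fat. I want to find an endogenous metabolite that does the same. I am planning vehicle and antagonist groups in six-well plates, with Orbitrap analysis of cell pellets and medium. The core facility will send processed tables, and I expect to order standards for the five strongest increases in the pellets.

Change how you choose the five. In cultured human preadipocytes, a metabolite can fall within treated cells, rise in the medium and still reproduce browning when added. Your rule would never order it. Select for changes specific to the browning drug, in either direction.

1. Add a related antagonist, ideally against the same receptor, and confirm that it does not brown your cells. This extra group can reduce more than a dozen candidates to one or a few.

2. Harvest pellets and medium at baseline and after vehicle or each antagonist. Begin with 24 hours and six biological replicates.

3. Control the false discovery rate. Then discard medium ingredients and changes that the medium alone produces.

4. Put first the metabolites raised or lowered by your antagonist but not by the inactive one (Tukey test, p < 0.05). Evidence that this specificity predicts activity comes from one metabolite in SGBS preadipocytes. With your drug and donors, treat a falling metabolite as a candidate until you have tested it.

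5. Ask the core for the raw medium files and search for each candidate, including below their usual intensity threshold. Weak but real peaks are lost in processing, so absence from their table does not disqualify anything.

6. Titrate each candidate onto fresh cells. Score UCP1 and respiration against vehicle, with your antagonist as positive control, and measure viability. A fall inside with a rise outside could reflect secretion or leakage from damaged cells, but this test works in either case. A hit shows that the metabolite is active, without establishing that your antagonist acts through it.

Should no inactive relative exist, compare raw medium peaks between drug and vehicle and start with those that rise, though that ranking's error rate is unknown.

Add the second antagonist to your plate layout now, and spend your five orders on the drug-specific changes, including decreases.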